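When an inhibitor does nothing, was its target doing nothing? Drugs that dampen interferon signalling reduce mouse blood stem cell expansion in a synthetic polymer medium, yet seem inactive in albumin medium. Inflammatory cytokines there possibly stand in for the missing signal, although albumin might also bind the drugs.

Or picture a mouse with slightly poor coordination on a narrow beam. It drops to its belly, crawls, and arrives on time. These cases have no biology in common, but in each an unchanged total may conceal a substitution.

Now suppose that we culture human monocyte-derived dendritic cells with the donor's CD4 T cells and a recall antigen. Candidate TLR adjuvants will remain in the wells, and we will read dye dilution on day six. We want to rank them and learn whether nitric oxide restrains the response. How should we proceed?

Dye dilution is another total, like cell yield or crossing time, and may stay put if one restraint covers for another. With mouse GM-CSF dendritic cells, TLR7 and TLR9 agonists suppress through both nitric oxide and prostaglandin E2, so blocking the former alone makes it look innocent. For human cells, this is only a suspicion, and they may make little nitric oxide.

To find out, run solvent, the nitric oxide synthase inhibitor L-NMMA, the cyclooxygenase inhibitor indomethacin, and both. Start at 40 and 10 μM respectively, and titrate against residual nitrite and prostaglandin. If the restraints overlap, the pair should rescue far more than either drug. Don't rank on rescue alone, since limited mouse evidence favours the agonist with less suppression and lower mediator levels when uninhibited. Report those measurements beside the rescued responses.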